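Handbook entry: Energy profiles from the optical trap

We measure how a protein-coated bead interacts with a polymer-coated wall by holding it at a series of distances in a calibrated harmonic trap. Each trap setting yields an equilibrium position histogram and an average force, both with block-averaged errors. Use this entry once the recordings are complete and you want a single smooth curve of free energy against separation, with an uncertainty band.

Fit a Gaussian process, and learn two noise levels together with its kernel: σf for all histogram energies and σd for all mean forces. Do this however good the block errors are.

1. **Convert the recordings.** Each trap setting acts as an umbrella window. Subtract the trap potential from −kBT ln(counts), and take the average force exerted by the trap as the slope at the mean position. Stack both in y.
2. **Build their joint covariance K.** Use k = w² exp[−(x−x′)²/(2ℓ²)] and its derivatives, because energies and slopes describe one curve.
3. **Leave the noise unknown.** Write C = K + blockdiag(σf²I, σd²I), plus tiny jitter. This is the decisive step. Block errors omit kernel mismatch and processing errors, and a fit held to them can shrink ℓ until it traces artifacts. Longer recordings reduce block errors while leaving the mismatch intact.
4. **Set broad normal priors** on the logarithms of ℓ, w, σf and σd. Scale them to the trap spacing, energies and forces, so that noise can rise well above sampling error.
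5. **Eliminate the offsets,** since each histogram has an arbitrary zero. Compute P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H assigns energies to trap settings and is zero for forces.
6. **Sample all four parameters** with the No-U-Turn sampler, targeting the leave-one-out score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus log priors. Run four dispersed chains with 500 warmup steps and 1,000 draws. Require R̂ below 1.01 and effective sample sizes above 200.
7. **Average the curves.** Add the covariance of their means to their average conditional covariance to include parameter uncertainty.
8. **Inspect the fit.** Investigate multiple modes or ℓ far below the trap spacing. Confirm that discarding data widens the band, and compare with weighted histogram analysis in well-sampled regions.

Support for this procedure is limited and comes from simulation, so keep these checks. The band may still be too narrow.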